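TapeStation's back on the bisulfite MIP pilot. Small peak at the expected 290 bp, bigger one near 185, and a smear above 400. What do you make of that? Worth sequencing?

It's worth sequencing, but size select first. The 290 bp peak suggests capture worked. The 185 is most likely empty circles, meaning probes that closed without copying the target, which fits if your gap is about 105 nt. Short molecules cluster better, so they'd take most of the reads as it stands. The same peak in a no-template capture would confirm it's probe derived.

The smear is probably heteroduplexes from overcycling, or else concatemers from copying round the circle more than once. Give an aliquot one PCR cycle with fresh primers and polymerase. Heteroduplexes will collapse back to their true sizes, whereas concatemers won't.

Pool the libraries, cut out roughly 260 to 330 bp on a 2% gel or Pippin, then recheck and quantify by qPCR. Two bead cleanups at about 0.7 to 0.8x are quicker, but separate these sizes less cleanly. If 290 then dominates, do a small run with around 20% PhiX and look at on-target rate, probe balance and duplication.

If too little survives, reamplify leftover capture, stopping before plateau, and gel purify that. For the next capture, try three to ten times less probe, more converted DNA if you have it, fresh exonucleases and three or four fewer cycles. If you use Stoffel and Ampligase, also try 5 and 50 nM dNTPs with a 16-hour fill at 50 °C, since more dNTP can mean fewer inserts. That doesn't hold for every protocol, so compare insert fraction and target coverage with your current fill. Keep some unselected library as a baseline for judging the improvement.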